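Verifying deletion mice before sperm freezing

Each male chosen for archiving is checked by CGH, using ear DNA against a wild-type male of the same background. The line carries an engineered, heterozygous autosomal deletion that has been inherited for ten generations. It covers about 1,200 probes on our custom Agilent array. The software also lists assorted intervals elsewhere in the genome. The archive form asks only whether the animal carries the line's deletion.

1. Check the derivative log ratio spread. Aim for 0.2 or less and repeat the array at 0.3 or more, because noisy hybridizations reproduce poorly.
2. Run ADM-2 at a stringent threshold of 8, with centralization and GC correction on. Stringency does harm in searches for variants of only a few probes, whose scores sit close to the cutoff. Scores rise with the square root of probe count, however, so a 1,200-probe deletion clears 8 by a very wide margin. Permissive calling followed by probe-level filtering would add work without changing any genotype.
3. View the plot at the engineered locus. A carrier should show a continuous drop to a log2 ratio near −1 between the expected breakpoints, since one of two copies is missing. A non-carrier should stay near zero.
4. Compare the result with a known carrier and the breeding record, to help catch labelling errors.
5. Enter carrier or non-carrier on the form. State that the result covers this locus alone, as small changes elsewhere were not assessed.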